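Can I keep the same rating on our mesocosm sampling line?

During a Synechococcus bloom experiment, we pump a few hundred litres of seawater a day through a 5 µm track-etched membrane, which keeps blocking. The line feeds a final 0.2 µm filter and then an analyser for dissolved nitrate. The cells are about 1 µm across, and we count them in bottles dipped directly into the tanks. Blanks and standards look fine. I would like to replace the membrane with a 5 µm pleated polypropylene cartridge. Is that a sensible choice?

Best answer: Most people would begin with a cartridge of the same rating, and here that is right.

Matching ratings goes wrong when you need to collect or count small cells downstream. Fibrous media trap them internally, and even a 20 µm cartridge can cost you a third or more. For that job, you would start at 35 µm pleated and compare cell recovery with the membrane's.

Your cell counts come from dipped bottles, though, and the line only measures dissolved nitrate, which passes through polypropylene. Any cells the cartridge catches would have been removed by the 0.2 µm filter anyway. A coarser cartridge would just make that final filter block sooner.

Fit the 5 µm cartridge, flush it as the maker directs, and run your normal blank and standard through the line. Allow enough sample through to clear the larger housing before taking readings. Replace the cartridge regularly, as you would any nutrient prefilter, so that growth on it does not alter the nitrate. You do not need a cell recovery test.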